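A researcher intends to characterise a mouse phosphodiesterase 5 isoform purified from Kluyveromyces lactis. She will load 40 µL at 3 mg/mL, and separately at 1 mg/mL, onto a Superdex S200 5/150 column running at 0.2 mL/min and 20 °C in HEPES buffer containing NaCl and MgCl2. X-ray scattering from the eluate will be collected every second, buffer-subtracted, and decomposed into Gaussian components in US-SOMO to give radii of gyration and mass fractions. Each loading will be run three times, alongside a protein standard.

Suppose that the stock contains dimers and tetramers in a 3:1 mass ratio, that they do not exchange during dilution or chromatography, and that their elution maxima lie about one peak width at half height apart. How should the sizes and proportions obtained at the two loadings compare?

Consider what one dimer or tetramer experiences. It enters a roughly 3 mL column, is diluted severalfold in mild buffer, and reaches the beam within about ten minutes. Since the species do not exchange, it arrives in its original state at either loading. By then it is probably at or below roughly 1 mg/mL in salt, so interparticle effects should be slight. It crosses the beam only briefly, making substantial radiation damage unlikely.

The more relevant concern is that it arrives alongside the other species, so the software must apportion the signal. Peaks one half-height width apart overlap, but their outer flanks are enriched in different species, and their scattering curves differ. Because tetramers scatter twice as strongly per unit mass at low angle, their peak has about two thirds of the dimer's area and is well represented. The choice of peak shape might shift the fractions by roughly a few percentage points, but should do so similarly at both loadings.

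You should therefore expect matching radii of gyration for each species, with the tetramer larger, and about 75% dimer and 25% tetramer by mass at both loadings. The 1 mg/mL runs will give about a third of the signal and correspondingly noisier estimates.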